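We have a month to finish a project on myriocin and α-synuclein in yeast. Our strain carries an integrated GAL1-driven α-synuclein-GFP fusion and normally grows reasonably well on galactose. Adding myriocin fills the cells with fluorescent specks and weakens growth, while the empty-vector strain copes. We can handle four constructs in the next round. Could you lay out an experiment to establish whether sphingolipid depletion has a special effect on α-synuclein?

Your most important construct will be a harmless protein sent to the same membrane. When sphingolipid synthesis is disrupted, GFP with a plasma membrane anchor can form specks in most cells and can become toxic, although soluble GFP is unaffected. Empty vector cannot expose this problem, which might account for your whole result.

1. Attach the last nine residues of Ras2 or Ste18 to GFP's C terminus, with nothing after them, so that they can be lipidated. Try the other anchor later if time allows, since delivery routes may differ.
2. Fill your four places with α-synuclein-GFP, anchored GFP, soluble GFP and the binding-impaired A30P fusion. Use the same integrating vector and GAL1 promoter throughout.
3. Validate anchored GFP in untreated wild-type cells. It should reach the plasma membrane, permit normal growth and be about as abundant as α-synuclein.
4. Expose all four strains to vehicle and the same myriocin series. Start below 1 µM, since that dose can already cause strong construct-dependent effects on galactose. Use doses at which soluble GFP cells grow well.
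5. Count cells with specks after about six hours of induction, and measure growth after about three days. Analyze these separately, because abundant specks can accompany mild toxicity.
6. For each strain, calculate R = growth with myriocin / growth with vehicle. Compare α-synuclein's R with anchored GFP's.

If the two respond alike, report a general defect in handling membrane-targeted proteins, without citing the specks as specific aggregation or lipid recognition. If α-synuclein responds more strongly, pursue only that excess. Should the cloning miss your deadline, state that any abundant membrane-targeted protein might do the same.

This approach rests on imaging and qualitative spot assays in overexpressing yeast, so oxidative stress, lifespan and neurons would need their own tests. A lipid anchor also differs from α-synuclein's amphipathic helix, and matching phenotypes would not prove a common mechanism.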